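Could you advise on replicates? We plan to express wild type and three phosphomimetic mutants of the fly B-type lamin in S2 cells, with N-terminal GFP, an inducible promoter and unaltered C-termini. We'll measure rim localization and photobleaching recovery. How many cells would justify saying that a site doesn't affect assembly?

No number would yet, because both measurements record an outcome that can arise in two ways, and the surviving way can cover for the damaged one. Similarly, gently opened, non-replicating HIV particles make DNA without their usual capsid stabiliser, possibly because leftover membrane supports the core.

Your lamin keeps its CaaX motif, so it gains a farnesyl membrane anchor. That can make a poorly polymerizing mutant look normal in location and mobility alike. More cells would only make you surer of a false negative.

Spend the effort on eight constructs instead, making wild type and every mutant with and without a cysteine-to-serine change in that motif. Score about 200 cells each at 24 and 48 hours, and bleach matching compartments. Compare mutants with wild type of the same background, at similar expression, before dismissing any site.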